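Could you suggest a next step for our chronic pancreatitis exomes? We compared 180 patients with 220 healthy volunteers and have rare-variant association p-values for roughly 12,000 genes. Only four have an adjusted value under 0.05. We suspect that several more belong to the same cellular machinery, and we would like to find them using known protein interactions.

Run HotNet2 on a shortlist that reaches somewhat beyond those four. Adjust all the p-values by Benjamini–Hochberg and admit network genes with FDR < 0.5. Usually that yields fewer than 20, in which case admit the 20 network genes with the lowest p-values. Score them as −log p, leaving all others at zero.

HotNet2 seldom finds genes you have not scored, so a strict cutoff loses power or prevents it from running. Resist extending to 50 or 100, where false members can outnumber true ones, and avoid local FDR inflections, which give unreliable cutoffs.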